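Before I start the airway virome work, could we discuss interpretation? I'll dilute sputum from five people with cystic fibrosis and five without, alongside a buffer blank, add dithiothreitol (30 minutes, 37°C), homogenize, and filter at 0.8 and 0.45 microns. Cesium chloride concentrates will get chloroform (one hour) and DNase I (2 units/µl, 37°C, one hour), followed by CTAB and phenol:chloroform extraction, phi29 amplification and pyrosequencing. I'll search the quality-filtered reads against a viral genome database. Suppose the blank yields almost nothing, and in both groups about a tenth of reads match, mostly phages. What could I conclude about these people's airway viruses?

Your purification enriches for protected DNA, and phi29 then amplifies whatever remains, viral or otherwise. Could human DNA get through? Sputum, especially in cystic fibrosis, holds vastly more host than viral DNA, some shielded by proteins and mucus. Even if your generous DNase treatment leaves only a tiny fraction, that could rival the viral yield. The blank cannot reveal this because it contains no sputum, and a search against viruses alone cannot recognise a read as human.

Human DNA rarely resembles phage, so you could reasonably conclude that both groups carry phages. But you could not call the unmatched nine tenths novel viruses, since much of it might be human. Human repeats and genes can also give false hits to retroviruses, herpesviruses and poxviruses. Even the similar match rates would not establish similar viromes, because host carryover may differ between groups.

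I would remove reads matching the human genome, report that fraction for each person, and search the remainder against bacterial and viral sequences together before comparing the groups.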